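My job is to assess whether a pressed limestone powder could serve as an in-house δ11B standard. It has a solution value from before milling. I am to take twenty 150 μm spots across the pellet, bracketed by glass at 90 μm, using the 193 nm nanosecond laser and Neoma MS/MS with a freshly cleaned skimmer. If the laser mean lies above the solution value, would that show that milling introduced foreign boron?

I would be blaming the material for a discrepancy while measuring it differently from its reference. Whatever the procedure adds to one and not the other stays in the final number, and averaging twenty spots only makes that number look more convincing.

The pellet's beam covers nearly 2.8 times the area of the glass's. From plasma loading and older spectrometers I would expect a low reading, which would make a high one look like strong evidence of contamination. Yet on this instrument the wider beam pushes carbonate δ11B up, for reasons not established. I could throw away a perfectly good batch. Nor can I borrow a correction, as the slope changes between materials.

The comparison needs equal diameters, even if the pellet ablates twice as fast as the glass, because balancing mass is not what minimises bias here. I will keep the glass at 90 μm and measure the pellet in triplicate at 60, 90 and 150 μm, with other settings identical, in a session that resolves shifts below 1‰. Only an offset remaining at 90 μm, while secondary carbonates read true, will send me to examine the mill.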